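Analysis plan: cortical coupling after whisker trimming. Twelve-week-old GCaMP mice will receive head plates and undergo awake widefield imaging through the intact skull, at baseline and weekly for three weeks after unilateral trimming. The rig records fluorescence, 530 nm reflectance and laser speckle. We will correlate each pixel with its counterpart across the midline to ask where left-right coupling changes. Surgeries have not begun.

The customary coating of cyanoacrylate or methacrylate cement hardens on its own, often locking in bubbles and drying artifacts. Each hidden pixel would also cost us its partner's correlation. We will therefore use Norland Optical Adhesive 61 (NOA61) under glass, which lets us remove defects before curing it with ultraviolet light.

We will omit pretreatment, because EDTA offers no measurable gain in vessel visibility and urea/detergent clearing usually deteriorates within weeks.

Each window will be built as follows.

1. Glue the plate to clean, dry bone around both hemispheres, outside the field. Wait about ten minutes so the adhesives cannot mix.
2. Place a little NOA61 centrally, since filling the well first leaves an uneven surface.
3. Remove bubbles and lower a coverslip about 10 mm wide and 0.15 mm thick.
4. Fill from the edges with a fine tool, keeping the upper face clean.
5. Under magnification, remove every remaining bubble. This is the last chance to do so.
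6. Shield the eyes and cure until solid, roughly two to five minutes at 310–330 nm. Test the lamp on a spare drop beforehand, and limit exposure because curing produces heat.
7. Cap the window, cement around the plate, and recap after every session.

We will assess windows on surgery day and weekly. Artifacts appear black in speckle maps of 1/K², where K is local standard deviation divided by mean intensity. Coverage will be obscured area divided by window area. Clarity will be the percentage of vessel pixels in 530 nm images, after masking rim and artifacts and applying Otsu thresholding. Obscured pixels and their mirror partners will be excluded from correlations.

Supporting evidence is limited to young adults over four weeks, and other laboratories report mixed results. We will check these measures in pilot animals first, watching for mild clouding after week two.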